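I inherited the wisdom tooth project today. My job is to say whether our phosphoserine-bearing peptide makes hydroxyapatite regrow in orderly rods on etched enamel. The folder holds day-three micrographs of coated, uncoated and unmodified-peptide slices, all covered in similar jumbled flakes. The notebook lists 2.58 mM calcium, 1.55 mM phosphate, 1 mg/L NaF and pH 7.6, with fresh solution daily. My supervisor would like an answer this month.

Why are even the uncoated slices covered? That recipe is highly supersaturated, so mineral is probably dropping out by itself and overwhelming anything the peptide does. I can't count on fresh solution or trace fluoride to prevent that, and I can't call the peptide a failure yet.

I'll rerun all three groups in artificial saliva with daily changes, pulling slices on days three and six. I'm looking for aligned rods continuing from the enamel, with nearly bare controls. Precipitation is only my inference, so I'll also watch enamel-free buffer for sediment.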